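In fruit flies expressing white-tailed deer prion protein (PrP), eating blood from deer with chronic wasting disease speeds climbing decline and death without making fly heads positive by RT-QuIC, an assay for prion seeding. Screening blood by fly-head RT-QuIC therefore misses infected donors.

The harm requires the PrP transgene, and heads of affected flies pass the climbing defect to fresh PrP flies. Prions are therefore the likely agent. Seeding may be absent because blood prions propagate differently from brain prions, or because they are too scarce.

Read blood by climbing and survival. These take weeks but distinguish infected from uninfected donors, including healthy-looking carriers. The climbing effect weakens with early infection or few blood cells.

1. Use flies expressing PrP in neurons and matched non-PrP flies. Include buffer and known infected and uninfected blood, matching anticoagulant, fraction and storage.
2. Add 250 microlitres of whole blood or plasma, diluted 1:100 in buffered saline, to food containing third-instar larvae. Move emerging adults to clean food at 25 °C.
3. Test climbing repeatedly in three groups of 15 age-matched, mated females. Calculate (N + top − bottom)/(2N), where N counts all flies, and top and bottom count those in fixed zones a fixed time after tapping down.
4. Record deaths three times weekly and compare survival by log-rank test.

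Before testing unknowns, run coded control bloods alongside 1:100 infected brain, adding head RT-QuIC at 40 days. If infected blood harms only PrP flies without seeding, use climbing and survival. If it also seeds, test more donors before trusting fly RT-QuIC. Troubleshoot first if it does neither, the brain control fails, uninfected blood causes harm or non-PrP flies are harmed.

Diagnostic cutoffs and error rates aren't established, so check any calling rule on a separate blinded panel. First try fitting one climbing slope against age per vial, with a cutoff set from known donors. Call a sample presumptively positive when only PrP flies decline faster than with uninfected blood. Shortened survival supports the call. Report no effect as "not detected".

Fly-head RT-QuIC works for terminal-stage deer brain and can detect roughly a ten-billion-fold dilution. More dilute brain can harm flies without seeding. RT-QuIC directly on deer blood also detects infection, though blood inhibitors can hamper it.

Plasma from sheep with scrapie harms sheep-PrP flies without reliably making them positive by another seeding assay. Whether the gap extends to saliva, urine, soil or other species isn't established, so run the same check with known samples first.

For deer blood, never let negative fly RT-QuIC overrule a controlled climbing defect, and confirm positives by immunohistochemistry on donor lymphoid tissue or brainstem.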